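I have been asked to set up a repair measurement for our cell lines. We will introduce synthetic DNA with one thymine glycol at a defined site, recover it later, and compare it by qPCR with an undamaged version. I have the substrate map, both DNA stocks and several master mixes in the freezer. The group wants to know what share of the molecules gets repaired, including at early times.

My first concern is how much signal zero repair will give. If I simply flank the site, polymerase will slip through often enough to hide a few percent of real repair.

So I will lay the primer over the glycol, with A facing it and just one further base at the 3′ end. That sounds as though it would bypass the damage, but it should hold unrepaired DNA back five or six cycles, better than stopping before or on the lesion. I must also read those master mix labels. I need Taq without proofreading, or my window collapses to roughly one cycle.

I cannot assume the optimum transfers to our sequence. I will order four primers, ending from one base before to two beyond the lesion, and keep whichever best separates the pure stocks while amplifying undamaged DNA efficiently. I also need to confirm that the complementary strand cannot amplify.

Normalizing to a lesion-free amplicon and then the undamaged control gives me f = 2^(−ΔΔCt). Untreated damaged stock gives background b, and I will report (f − b)/(1 − b) after checking known mixtures.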